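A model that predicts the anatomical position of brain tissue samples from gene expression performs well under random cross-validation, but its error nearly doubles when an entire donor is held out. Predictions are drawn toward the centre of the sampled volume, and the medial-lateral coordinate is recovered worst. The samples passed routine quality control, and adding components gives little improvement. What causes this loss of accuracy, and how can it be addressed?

The likeliest cause is donor leakage: random splits share donor signatures and neighbouring samples, so the held-out donor error is the realistic one. Weak prediction then shrinks estimates toward the centre.

1. Donor effects are suggested by a consistent residual offset per brain. Standardise genes within donors over comparable regions, select spatially consistent genes using training donors only, and tune with nested donor-wise validation.
2. Hemispheric symmetry probably explains the medial-lateral failure, since expression barely distinguishes left from right. Predict distance from the midline instead, which is the quickest thing to test.
3. Uneven coverage or misregistration shows up as locally clustered errors. Check alignment and restrict predictions to shared territory.

If error persists, report the donor-wise result and predict coarser regions, since more donors will help more than more components.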